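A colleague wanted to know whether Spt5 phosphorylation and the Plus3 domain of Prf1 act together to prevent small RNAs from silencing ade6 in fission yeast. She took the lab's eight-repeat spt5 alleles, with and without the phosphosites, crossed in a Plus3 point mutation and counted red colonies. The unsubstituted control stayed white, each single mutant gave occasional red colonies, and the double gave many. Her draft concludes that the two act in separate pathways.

These alleles have eight repeats, whereas native Spt5 has eighteen. Her double is therefore a triple mutant, and the missing repeats could be what turns epistasis into strong synergy. The white control shows only that shortening does not trigger silencing by itself. Even matching phosphosite singles at both lengths would leave the question open, because length may matter only once Prf1 is also impaired.

She should withhold the conclusion and integrate a synthetic array with all eighteen repeats substituted at the endogenous locus. She should then score all eight combinations of length, phosphosite and Plus3 genotype in biological replicates. At each length, the double should be compared with a + b − ab for independence and max(a, b) for epistasis, where a and b are the singles' red fractions. Rare red colonies make confidence intervals essential.

The assignment rests on eighteen repeats. Epistasis there would support one pathway, with length buffering the combined defect. Synergy there too would favor her interpretation, though partial-function alleles could still explain it. Evidence for such reversals is limited and their mechanism is unknown.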